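A marker seems specific until it meets a population that its validation never included. New treatments and new tissues both supply such populations.

Pinkness normally shows that a legume root nodule contains symbiotic bacteria. After cytokinin treatment, however, chickpeas can form uninfected imitations coloured by an unknown pigment, so scoring by colour overstates infection in the treated plants.

In mouse colon, the usual antibody panel for dendritic cells also admits unusual macrophages, which lack the marker meant to exclude them. As with the nodules, the count stays inflated until an independent feature is examined.

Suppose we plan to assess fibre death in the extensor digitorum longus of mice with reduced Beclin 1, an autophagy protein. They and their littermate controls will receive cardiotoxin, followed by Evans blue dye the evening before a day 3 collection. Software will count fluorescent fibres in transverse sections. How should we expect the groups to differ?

This plan also takes a lone identifier into changed tissue. Dye entry, like pinkness or the antibody panel, could select two populations, here dead fibres and permeable living ones. Mutants may therefore score higher without a matching increase in death.

That is unconfirmed for this strain and tracer. However, injured Atg16L1 hypomorphic muscle can show IgG uptake and internal dystrophin across most of a section, in fibres that apparently survive. Check as follows.

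1. Set normal size and fluorescence from each genotype's uninjured, dye-injected controls.
2. Examine whole sections blind, alongside adjacent H&E sections.
3. Score positive fibres with normal size and shape, peripheral nuclei and no surrounding infiltrate as leaky rather than necrotic.
4. Inspect that region in further mice around day 6. Full-sized, peripherally nucleated fibres support survival, and small, centrally nucleated ones indicate replacement.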